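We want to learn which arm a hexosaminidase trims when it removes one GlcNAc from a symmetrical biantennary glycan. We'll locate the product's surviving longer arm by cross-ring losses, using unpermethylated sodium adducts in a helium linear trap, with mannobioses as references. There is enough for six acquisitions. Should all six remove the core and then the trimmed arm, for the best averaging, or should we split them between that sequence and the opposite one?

The choice is between repeating one path to an ion and reaching it by two. Repetition reduces noise, but anything that the path itself contributes survives averaging intact. You can see such a contribution by changing the path.

Suppose your enzyme trims the 3-arm. In your first design, that arm always leaves last, and the remaining 1→6 mannose loses 60, 90 and 120 Da at about 4:6:1. Your 1→6 mannobiose should give about 5:3.5:1. This difference is an observation without an established explanation. Six consistent spectra led by the 90 Da loss could persuade you that the surviving arm is 1→3, reversing the enzyme's preference, or that it attacks both arms.

Split the acquisitions, three each way, always beginning with intact product, and average the sets separately. Trimming of the 3-arm should give about 4:6:1 with the arm cleaved last and 5:3.5:1 with the core cleaved last. To claim trimming of the 6-arm, you need the true 1→3 signature, a 90 Da loss at least five times both the 60 and the 120 Da losses. These ratios have been established on just one instrument, so try both orders on a known branched glycan before spending your sample.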